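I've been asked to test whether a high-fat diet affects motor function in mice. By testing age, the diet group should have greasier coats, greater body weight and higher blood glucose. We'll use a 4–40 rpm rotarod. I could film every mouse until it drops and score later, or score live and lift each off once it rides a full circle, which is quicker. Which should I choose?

The options differ over a stretch of time that depends on something besides stepping. Whenever an incidental trait adds to a score, whoever has most of it looks special. I think of biodiversity maps, where barely collected species get tiny apparent ranges and turn collecting sites into hotspots of rarity.

My incidental trait is clinging. Lean mice may ride round for longer, so fall times alone could make the diet seem to damage coordination. But lifting mice off would throw away any true loss in holding on, and that is motor function too. I don't yet know whether this diet affects either phase.

I'll film, up to 300 seconds, and extract three things per trial: time to first passive rotation, time to fall and number of rotations. If the diet group stops walking sooner, coordination is a candidate. If it walks as long but rides fewer turns, I'll suspect holding on, plot the later time against weight, and measure grip before mentioning weakness.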